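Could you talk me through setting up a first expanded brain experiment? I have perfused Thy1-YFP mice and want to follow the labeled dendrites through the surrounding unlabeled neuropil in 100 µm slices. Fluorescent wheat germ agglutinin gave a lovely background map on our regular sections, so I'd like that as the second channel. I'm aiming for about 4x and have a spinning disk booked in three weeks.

I would use protein-retention expansion with YFP boosted by antibody, but change your WGA. It has few lysines for Acryloyl-X to anchor, so even a bright stain can largely wash out. Order biotinylated WGA, acrylamide-modified streptavidin and a biotin-coupled red dye now. The streptavidin joins the gel and holds the pattern. Expect a somewhat sparser map of glycoconjugates that does not outline every neurite.

1. Permeabilize and block PFA-fixed slices in 0.3% Triton and 5% serum. Stain with anti-GFP for two days at 4°C, then overnight with an Alexa Fluor 488 secondary and about 10 µg/mL biotinylated WGA. Wash, incubate overnight in about 10 µg/mL of the streptavidin in biotin-free buffer, and wash again. Avoid Alexa Fluor 647 before gelation, which it survives poorly.
2. Take reference stacks, checking that the antibody reaches the middle, then anchor overnight in 0.1 mg/mL Acryloyl-X in PBS.
3. Prepare 8.6% sodium acrylate, 2.5% acrylamide, 0.15% bisacrylamide and 2 M NaCl in PBS, remembering that acrylamide is neurotoxic. On ice, add 0.01% 4-hydroxy-TEMPO, 0.2% TEMED and finally 0.2% APS. Infiltrate for 30 minutes at 4°C, then polymerize in a covered chamber with spacers for two hours at 37°C.
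4. Digest overnight at room temperature in 8 U/mL proteinase K in 50 mM Tris pH 8, 1 mM EDTA, 0.5% Triton and 0.8 M guanidine hydrochloride. Wash, then add about 1 µM biotin dye overnight.
5. Trim to your region, expand through four 20-minute water changes and mount on poly-L-lysine, tissue side down. Measure expansion against landmarks in your reference stacks.

Check the objective now, since the slice will become 400 µm thick and many high-aperture lenses cannot reach through it. A 40x water lens with about 600 µm working distance is ideal. Start with 0.4 µm steps and expect longer exposures, because the label is diluted about 64-fold on top of any loss.

Use week one for the pilot, week two for adjustments and week three for the real samples. WGA loss varies between labs, so pilot beside your fluorescent WGA and a no-WGA control. If the center is dim, incubate longer or cut thinner. Store gels dark in PBS at 4°C and expand them on the day.

If WGA disappoints, stain the digested gel with a fluorescent NHS ester for general protein context, using gentler digestion if either is weak. Native YFP alone is also often sufficient in bright lines, which saves several days.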